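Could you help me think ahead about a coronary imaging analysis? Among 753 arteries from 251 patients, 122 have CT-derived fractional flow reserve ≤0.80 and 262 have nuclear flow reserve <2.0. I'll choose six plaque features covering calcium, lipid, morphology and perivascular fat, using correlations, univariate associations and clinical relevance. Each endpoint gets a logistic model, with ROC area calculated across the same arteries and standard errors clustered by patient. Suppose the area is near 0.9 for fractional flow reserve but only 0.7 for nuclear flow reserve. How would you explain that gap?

Tracing each number back, I find that one CT scan supplies both the plaque features and the lumen geometry used to calculate fractional flow reserve. Plaque that narrows the lumen therefore feeds almost directly into that endpoint, and shared artifacts such as calcium blooming may add some agreement.

Nuclear flow reserve comes from tracer delivery to myocardium at stress divided by delivery at rest. It also depends on microvascular function, resting demand and how territories are assigned to arteries, which plaque features largely miss. At least 140 of the 262 abnormal territories must have fractional flow reserve above 0.80.

Could selecting, fitting and scoring on the same arteries create the gap? With about 20 and 44 events per feature, I would roughly estimate optimism at 0.01 to 0.03, perhaps slightly more given selection and clustering. It inflates both areas, so it cannot plausibly explain a difference of 0.2.

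I would read the gap as real: plaque features track CT-modeled epicardial pressure loss closely, while nuclear flow reserve reflects the whole vascular bed plus independent measurement noise. Because of the shared scan, I would not assume the 0.9 carries over to invasive measurements.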